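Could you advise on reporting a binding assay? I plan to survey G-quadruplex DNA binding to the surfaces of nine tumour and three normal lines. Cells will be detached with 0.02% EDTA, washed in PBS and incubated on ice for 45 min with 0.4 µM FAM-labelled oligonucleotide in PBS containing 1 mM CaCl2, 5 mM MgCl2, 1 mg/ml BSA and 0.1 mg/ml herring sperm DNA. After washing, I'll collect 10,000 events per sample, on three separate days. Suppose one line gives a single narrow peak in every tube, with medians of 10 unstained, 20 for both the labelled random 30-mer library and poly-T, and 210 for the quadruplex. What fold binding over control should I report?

I first need to separate fluorescence from bound DNA from the signal that the cells give anyway. The unstained median of 10 is present in every tube, so the quadruplex contributes 200 units and each control contributes 10. Dividing 210 by 20 gives 10.5, but that compares total brightness, and half of the control's brightness has nothing to do with binding.

Could leaky, dead cells be supplying the quadruplex signal? I would expect a damaged minority to form a bright tail or second peak, which would barely move the median. To shift a single narrow peak this far, most cells would have to be leaky, and they should then admit the control oligonucleotides too. The dim controls, gentle detachment and excess carrier DNA make that unlikely. Incubation on ice also suppresses endocytosis, so surface binding is the reasonable reading.

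I also wonder about the small denominator. If the corrected control were 8 or 12 instead of 10, the ratio would be 25 or about 17. That limits the precision I would claim, but leaves the strong preference for the quadruplex intact.

I would report approximately 20-fold binding signal over either the random library or poly-T after subtracting autofluorescence, calculated as (210 − 10)/(20 − 10). I would state that this was measured at 0.4 µM on ice, give the formula and raw medians, and correct each line using its own unstained sample from the same day.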